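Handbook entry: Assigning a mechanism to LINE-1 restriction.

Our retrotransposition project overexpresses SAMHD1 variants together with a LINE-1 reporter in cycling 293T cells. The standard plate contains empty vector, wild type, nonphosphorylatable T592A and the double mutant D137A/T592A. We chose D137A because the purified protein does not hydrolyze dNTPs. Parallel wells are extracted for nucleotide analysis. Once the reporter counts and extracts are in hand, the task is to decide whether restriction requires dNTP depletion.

The usual argument holds that if adding D137A abolishes restriction, hydrolysis must be responsible. Its premise is unsafe, because this allosteric mutant can still lower dNTPs when overexpressed, landing between empty vector and wild type.

1. Add D207N/T592A at equal protein levels. A catalytic-site substitution supplies the null that D137A cannot guarantee.
2. Measure dNTPs for every construct, because losing restriction does not show that hydrolysis has stopped.
3. Divide each mutant's drop from the vector pool by the wild-type drop, nucleotide by nucleotide. Use independent transfections to estimate uncertainty. A ratio near zero validates the null, while a clearly positive ratio reveals retained depletion.
4. Compare pools and reporter counts separately against the T592A parent. If D137A/T592A loses restriction but still depletes, do not call it hydrolase-dead or claim that it settles the mechanism. Variants with similar pools can restrict differently.
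5. Confirm the pool ranking by both LC-MS/MS and single-nucleotide incorporation before drafting conclusions. Support for this behavior is limited and reports conflict, so it needs checking in our cells.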